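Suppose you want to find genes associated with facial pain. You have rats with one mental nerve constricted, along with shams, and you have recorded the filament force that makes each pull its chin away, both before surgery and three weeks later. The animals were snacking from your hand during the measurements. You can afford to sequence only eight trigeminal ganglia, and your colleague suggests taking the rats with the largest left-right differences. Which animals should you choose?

Choose those whose injured side fell from its own baseline further than shams did. The healthy side can become about twice as tolerant after surgery, so ranking by asymmetry could have you sequencing rats that never became hypersensitive. That warning rests on limited evidence, so plot your two sides separately.

Before ranking, look at your filaments too. Training a rat to rear and eat steadily from your fingers exposes its chin, but typical thresholds then run around 16–32 g. You need forces up to 40 g. If you stopped at 15 g, clipped baselines may hide real falls.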